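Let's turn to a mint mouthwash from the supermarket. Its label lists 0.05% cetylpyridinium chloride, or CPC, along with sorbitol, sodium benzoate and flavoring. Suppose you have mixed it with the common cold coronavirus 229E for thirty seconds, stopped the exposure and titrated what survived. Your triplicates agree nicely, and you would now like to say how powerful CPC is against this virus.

You probably asked whether anything else in the bottle kills virus. Ask also whether anything gets in CPC's way. Benzoate does, and a rinse containing it can leave something like a hundredfold more virus than CPC would alone. So your number describes this mouthwash and probably undersells CPC. That warning rests on limited laboratory evidence, so check it with your virus. Run the mouthwash, plain 0.05% CPC, and CPC with the benzoate added back, matching pH, soil load and timing. Plain CPC gives you the potency, and the mixture shows what benzoate takes away.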